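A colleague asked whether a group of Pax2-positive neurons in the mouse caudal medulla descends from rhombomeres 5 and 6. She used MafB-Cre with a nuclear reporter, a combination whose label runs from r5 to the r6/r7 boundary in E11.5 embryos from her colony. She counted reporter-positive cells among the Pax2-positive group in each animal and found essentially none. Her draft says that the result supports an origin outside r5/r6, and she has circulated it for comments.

Her reading is sound. The thing to ask about any such negative is whether the driver reached all the territory being excluded. Trouble arises with TgHoxa3-Cre, which is described as an r5/r6 line but recombines only r5 and rostral r6. Neurons from caudal r6 stay unlabeled in that cross and can be wrongly assigned to another segment.

She used MafB-Cre, however, and its domain extends through the end of r6 with her own reporter and genetic background. Cells born in caudal r6 should therefore have carried the label. Her measure, double-positive cells divided by all marker-positive cells in each animal, is also the right one.

Adding TgHoxa3-Cre and Egr2-Cre would help place a labeled population in r5, rostral r6 or caudal r6, but she has no labeled population to place. Late MafB expression is likewise no concern, since it could only add label. She should keep the conclusion, show the embryonic domain beside the counts, and proceed without further crosses.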